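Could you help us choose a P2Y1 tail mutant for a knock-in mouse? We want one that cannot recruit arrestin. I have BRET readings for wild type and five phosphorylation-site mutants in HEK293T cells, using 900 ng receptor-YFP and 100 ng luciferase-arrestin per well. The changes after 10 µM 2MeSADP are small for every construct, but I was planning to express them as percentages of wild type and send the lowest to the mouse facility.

Each of your values is the difference between arrestin bound after stimulation and arrestin bound at rest. P2Y1 activates spontaneously, so at 900 ng it can occupy most of the arrestin unaided. A fully competent receptor and a defective mutant can therefore both score near zero, and your ranking may be noise.

First, subtract the donor-only emission ratio from each vehicle ratio. A high remainder suggests that the construct already binds arrestin.

Next, and most importantly, take wild type from 1,000 ng down to 1 ng in roughly threefold steps. Retain 100 ng arrestin and make up the difference with empty vector. Read vehicle, 10 µM 2MeSADP and 10 µM MRS2500 wells at 15 minutes. The fall caused by MRS2500, an inverse agonist, should give way to an agonist-driven rise. Work where that rise is largest and reproducible.

Then titrate each mutant, since mutations can alter expression and basal activity. Compare them at matched receptor fluorescence and donor luminescence. A convincing candidate reaches the cell surface yet lacks both basal and stimulated recruitment across the range.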